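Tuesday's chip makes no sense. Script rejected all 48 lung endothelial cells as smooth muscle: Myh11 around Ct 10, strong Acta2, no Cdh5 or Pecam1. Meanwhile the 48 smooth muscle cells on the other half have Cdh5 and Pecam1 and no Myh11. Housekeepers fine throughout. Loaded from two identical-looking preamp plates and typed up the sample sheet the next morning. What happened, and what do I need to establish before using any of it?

Almost certainly the two plates were swapped at loading, or the halves were reversed on the sample sheet. A perfect reciprocal pattern with good housekeepers is just what that produces. Contamination or poor sorting would give mixed profiles.

First compare the sheet with the physical inlet map, checking chip orientation and the software's sample mapping. Then check the assay map, because exchanging the endothelial and smooth muscle assays would look the same. Any other lineage markers or known positive controls will help: if they are reversed too, the samples moved.

Next, look for evidence of identity independent of those four genes, such as plate labels, sort records, or a distinctive pattern of used wells. The quickest bench test is ordinary qPCR for Cdh5 and Myh11 on three or four wells from each leftover preamp plate, using fresh assay aliquots. If the plates match their labels, the error came at loading or annotation. If they are reversed, it happened at sorting, preamp or labelling, and you should check other chips from that batch.

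Before using the data, establish that each half traces to the right mouse and condition, and that well order was preserved, especially if you need index sort data. Once that is documented, correct the sheet, keep the original, and rerun the script. If the plates are identifiable but the loading remains uncertain, run a new chip from the leftover preamp. If neither can be traced, keep the run as exploratory, since assigning identity by expression and then reporting those markers as differences is circular.

Next time, use different coloured plates, fill in the sheet before loading, and put a no-cell well in a different position on each plate so the data reveal any swap.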